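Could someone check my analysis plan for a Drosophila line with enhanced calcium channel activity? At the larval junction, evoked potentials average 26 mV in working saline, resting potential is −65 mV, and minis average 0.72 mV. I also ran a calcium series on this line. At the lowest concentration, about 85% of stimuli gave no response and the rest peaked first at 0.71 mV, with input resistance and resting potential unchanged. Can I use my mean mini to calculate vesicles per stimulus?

Yes, you can. The concern with overactive channels is that spontaneous events sometimes seem to contain several vesicles, even once tetrodotoxin or calcium removal has eliminated the giant ones. Their mean then overstates the quantum, and the vesicle count comes out too low. You would recognize this by minis that are clearly bigger than the first evoked peak under conditions where most stimuli fail.

Your calcium series already settles the matter. At 85% failures, the great majority of successes should be single vesicles, and their 0.71 mV peak agrees with your 0.72 mV minis. The usual calculation is appropriate, and you need no further recordings.

Do correct for nonlinear summation, since 26 mV is a substantial part of the driving force. Use m = V/[q(1 − V/D)], with V as the evoked mean, q as the mini mean, and D as reversal potential minus resting potential. Assuming reversal near 0 mV, you have 26/[0.72 × (1 − 26/65)], or approximately 60 vesicles per stimulus. State the assumed reversal potential in your methods, because the correction is approximate.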